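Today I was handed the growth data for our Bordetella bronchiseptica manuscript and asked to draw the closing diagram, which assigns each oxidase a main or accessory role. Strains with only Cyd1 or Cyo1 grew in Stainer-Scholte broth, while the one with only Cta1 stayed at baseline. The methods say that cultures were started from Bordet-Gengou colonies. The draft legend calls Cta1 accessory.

I cannot base that label on these curves. Cta1-only cells can fail after blood agar yet approach wild-type growth when first cultured on the broth's solid counterpart. I will request one restreak of every strain on supplemented Stainer-Scholte with 1.5% agar, followed by broths seeded equally from each plate type. If only the restreaked mutant grows, and sequencing reveals no suppressor, I will draw Cta1 as sufficient. Two failures would support a broth defect. This behavior is documented in only one background, so the diagram waits for our own check.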